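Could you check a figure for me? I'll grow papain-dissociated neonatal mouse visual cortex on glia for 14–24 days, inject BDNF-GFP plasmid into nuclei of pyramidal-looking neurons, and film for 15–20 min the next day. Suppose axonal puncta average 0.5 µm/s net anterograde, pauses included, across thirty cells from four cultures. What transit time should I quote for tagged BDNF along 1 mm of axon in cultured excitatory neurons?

Your arithmetic is 1,000 µm divided by 0.5 µm/s, which gives 2,000 seconds. Because that velocity is net and includes pauses, it needs no further correction for stops or reversals.

Selecting by shape could admit some inhibitory neurons. They make up roughly a fifth of cortical neurons, and choosing pyramidal-looking cells should reduce that share. Even if six of your thirty cells were inhibitory and transported BDNF twice as fast, the excitatory mean would be about 0.42 µm/s, giving 40 minutes. With a more plausible two or three cells and similar transport machinery, the shift would be a few minutes at most.

The handling could also affect transport. Papain clips surface proteins, but two weeks or more allows ample replacement, and injection damage severe enough to matter should show as beading or stalled traffic. GFP adds negligible drag to a motor-driven vesicle. Extra BDNF could alter signalling, but your claim already concerns the tagged, expressed protein, and sustained movement at this rate argues against substantial injury from injection or illumination.

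Finally, a punctum averages only 450–600 µm during your film, so the millimetre figure is an extrapolation. It is a modest one, provided you sampled ordinary stretches of axon.

I would quote about 33 minutes per millimetre, or roughly half an hour, for BDNF-GFP puncta in cultured, morphologically identified excitatory neurons. Describe it as calculated from mean net anterograde velocity, and give the imaging temperature.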